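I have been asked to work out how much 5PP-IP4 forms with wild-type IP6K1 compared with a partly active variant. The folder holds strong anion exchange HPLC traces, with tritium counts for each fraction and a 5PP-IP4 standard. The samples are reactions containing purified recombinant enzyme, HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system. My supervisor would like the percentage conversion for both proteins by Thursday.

A rushed answer could understate conversion by writing off part of the product as contaminant. That concern belongs to inositol-labeled cells, where an unidentified remnant occupies the 5PP-IP4 position even after complete IP6K loss, and an earlier IP5 peak rises beside it.

These tubes contain one purified labeled substrate and a purified enzyme, so there is no cellular metabolism to supply those species. I need no knockout correction. I will subtract ordinary counting background, integrate the peak matching the standard, divide by total recovered counts, and multiply by 100.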